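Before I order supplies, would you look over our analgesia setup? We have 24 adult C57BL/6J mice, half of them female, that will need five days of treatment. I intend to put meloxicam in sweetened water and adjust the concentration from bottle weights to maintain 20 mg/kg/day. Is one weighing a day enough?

More weighing won't help. At that intake, levels slip beneath the estimated therapeutic range before lights-out, with uncertain consequences for pain. Five days also causes gut inflammation and sometimes life-threatening illness, mainly in females.

Don't switch to serial injections. A single 5 mg/kg dose sustains levels for six hours at best, and safe repeat dosing hasn't been worked out.

Order carprofen, which fluctuates less but still needs validating. Track weight daily, sample both sexes morning and evening from day two, and confirm pain relief and gut safety before treating everyone.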